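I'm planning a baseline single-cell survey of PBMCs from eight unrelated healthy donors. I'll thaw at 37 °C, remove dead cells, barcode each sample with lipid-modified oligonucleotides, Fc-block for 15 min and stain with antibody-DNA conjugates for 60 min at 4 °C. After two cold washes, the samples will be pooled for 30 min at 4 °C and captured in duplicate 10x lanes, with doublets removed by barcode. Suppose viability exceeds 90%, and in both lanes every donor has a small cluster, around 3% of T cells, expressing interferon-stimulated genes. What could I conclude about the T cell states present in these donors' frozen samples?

Droplet sequencing records the RNA a cell holds at capture, and changing that profile requires signalling and transcription, both of which nearly stop at 4 °C. Mixing unrelated donors does raise the thought of allorecognition, but an interferon signature from that route would need sustained cell contact, cytokine secretion and a response in neighbouring cells, taking hours at 37 °C. Your donors meet for just 30 minutes in cold suspension, so pooling cannot reasonably explain this cluster.

You can conclude that all eight frozen samples contain a small population of T cells, around 3%, in an interferon-stimulated state. Such cells are a familiar feature of healthy PBMCs and do not imply infection. High viability and barcode-based doublet removal support their being intact single cells, agreement between lanes shows that capture is reproducible, and their presence in every donor shows that no one individual drives the cluster. Report them as a shared baseline state, giving each donor's frequency, the CD4 and CD8 composition from your antibody tags, and the defining genes, such as ISG15, MX1 and IFIT3.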